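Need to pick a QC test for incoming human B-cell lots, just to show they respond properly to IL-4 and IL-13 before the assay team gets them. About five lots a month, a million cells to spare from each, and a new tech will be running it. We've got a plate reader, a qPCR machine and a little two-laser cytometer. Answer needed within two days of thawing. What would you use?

I'd use CD23 upregulation on your cytometer. Both cytokines induce it, it's a simple surface stain, and you get viability and purity from the same wells.

- Thaw the cells, rest them for one to two hours in RPMI with 10% FBS, and plate 100,000 live cells per round-bottom well in 200 µL.

- Set up duplicates of medium alone, IL-4 at 10 ng/mL and IL-13 at 50 ng/mL. That uses 600,000 cells, leaving some for staining controls and losses. Keep the cytokines separate, because IL-4 can signal without IL-13Rα1 and would mask a poor IL-13 response.

- Harvest at a fixed time around 40 hours, which gives the weaker IL-13 response time to develop. An afternoon thaw on Monday gives you an answer by Wednesday lunchtime.

- Stain for 20 to 30 minutes in the cold with Fc block, CD19 FITC and CD23 APC, then wash and add 7-AAD. This suits blue and red lasers and needs little compensation. Collect at least 5,000 live B cells.

- Report CD23 median fluorescence relative to medium alone, along with the raw values and viability, so a preactivated lot is easy to spot.

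Freeze plenty of small aliquots of one good lot and run one every time, using single-use cytokine aliquots. If the reference fails, repeat the run before blaming the new lot. A saved acquisition template with fixed gates will help your tech a great deal.

Set pass limits from your first ten or so good lots, separately for each cytokine. Until then, reasonable provisional criteria are at least 70% viability at thaw, a twofold rise with IL-4, and an IL-13 rise clearly beyond the scatter of the duplicates. Before rejecting a lot for IL-13 alone, check CD27, since memory-rich lots can respond less.

If the cytometer is down or survival is poor, FCER2 qPCR after overnight stimulation is a good backup. A 15-minute pSTAT6 stain gives a same-day answer, but its timing and methanol permeabilization are harder for a beginner. I'd still confirm with CD23, because lots rich in a truncated IL-13Rα1 isoform can show strong pSTAT6 with IL-13 yet respond poorly downstream.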